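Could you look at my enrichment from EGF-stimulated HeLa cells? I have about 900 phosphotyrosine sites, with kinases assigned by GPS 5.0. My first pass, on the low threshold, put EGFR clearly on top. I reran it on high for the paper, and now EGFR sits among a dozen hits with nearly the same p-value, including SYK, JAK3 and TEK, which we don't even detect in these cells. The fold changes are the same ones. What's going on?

Most likely, the high threshold has left these kinases with nearly the same substrates. In GPS 5.0, tyrosine kinase sets overlap more as the cutoff tightens, even between distant relatives, possibly because the models give their best scores to the same well-studied sites. SYK, JAK3 and TEK would then be echoing EGFR's signal.

Compare set sizes and pairwise Jaccard overlap (shared sites divided by sites in either set) at both thresholds. Greater overlap on high supports this, whereas tiny sets suggest lost power. Check too that the background remains all 900 sites.

I'd use low if it overlaps less, restrict candidates to kinases expressed in HeLa, and show all thresholds in the supplement. Distinct sets can still be wrong, so support EGFR with curated PhosphoSitePlus substrates and its own Y1092, Y1172 and Y1197 sites (Y1068, Y1148 and Y1173 in antibody numbering). Report any kinases that remain inseparable (Jaccard about 0.5 or more) as a group.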